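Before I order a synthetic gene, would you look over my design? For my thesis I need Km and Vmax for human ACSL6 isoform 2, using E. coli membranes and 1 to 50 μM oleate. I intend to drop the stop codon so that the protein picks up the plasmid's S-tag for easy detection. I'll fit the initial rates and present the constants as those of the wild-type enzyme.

Keep the stop codon and add hexahistidine at the N-terminus instead. At low oleate, your current design gives around a tenth of that version's activity in bacterial membranes, so a clean fit could still yield misleading constants. The culprit may be the end you tag or the specific tag you use. Results vary from lab to lab, so order an untagged gene as well, express it separately and compare rates per enzyme at 5 μM and saturating oleate. Present the tagged constants as wild type if the two agree, and otherwise use the untagged enzyme's constants.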